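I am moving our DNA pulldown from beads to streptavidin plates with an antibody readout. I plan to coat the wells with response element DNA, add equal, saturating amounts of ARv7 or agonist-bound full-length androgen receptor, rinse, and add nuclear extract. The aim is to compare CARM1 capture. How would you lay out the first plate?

The saturating dose of ARv7 is what stands out. On DNA beads in HeLa extract, about four times its best input captures less CARM1, even with free receptor removed, whereas agonist-bound full-length receptor tolerates heavier loading. Check whether your wells behave similarly. Give each isoform receptor-free wells and a fourfold dilution series, and carry them all through extract, washes and CARM1 detection. Extend the series if signal is still improving at either end. Separate doses are workable, though not proven more accurate than equal ones. Use each isoform's peak or lowest plateau dose on subsequent plates.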